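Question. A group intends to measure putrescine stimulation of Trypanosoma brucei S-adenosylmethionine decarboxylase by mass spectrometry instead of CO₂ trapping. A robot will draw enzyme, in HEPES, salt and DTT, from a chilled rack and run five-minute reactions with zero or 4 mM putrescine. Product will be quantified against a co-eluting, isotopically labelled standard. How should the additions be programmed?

Model answer. Ion suppression by putrescine is the obvious concern, but the co-eluting standard corrects for it. The subtler issue is that an instrument's quick cycle may decide how long a treatment gets to act, and a gradual effect cut short looks like a small one. Morpholinos that redirect splicing in retinal organoids are underrated when scored after days instead of weeks, possibly owing to slow uptake and RNA replacement. Here the five-minute quench would be the premature harvest, and stimulation would come out too low.

Whatever the detector, this enzyme appears to gain activity slowly in millimolar putrescine. The robot should first combine enzyme with putrescine or buffer, then hold both sets sealed at 37°C for two hours, which reportedly preserves basal activity. It should add prewarmed substrate last, keeping putrescine at 4 mM in the treated wells, and quench within the linear range.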